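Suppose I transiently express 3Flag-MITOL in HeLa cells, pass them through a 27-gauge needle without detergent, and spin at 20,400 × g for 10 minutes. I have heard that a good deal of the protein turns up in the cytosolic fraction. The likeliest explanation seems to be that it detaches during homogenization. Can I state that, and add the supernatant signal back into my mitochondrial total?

No. The band does appear under those conditions, despite four transmembrane segments and mitochondrial staining, but detachment is only a candidate explanation.

Consider what could feed the supernatant signal S. Let D be protein released from mitochondria during handling, L protein on light membranes that remain suspended, and C protein already cytosolic in the living cell. Then S = D + L + C.

Adding S back as detached mitochondrial protein assumes that L and C are both zero. One band cannot determine three unknowns. Mitochondrial staining doesn't force C to zero either, since dispersed MITOL stains faintly and a partial pool could escape notice. Nor can you assume that p97/VCP supplies D. Its known removal of MITOL needs Parkin, which HeLa cells lack, and the band persists with 10 µM NMS-873 in the lysis buffer.

What you can determine is S/(S + P), where P is the pellet signal at equal cell equivalents. Blot both fractions, report that ratio as the unpelleted share, mention detachment as a possibility, and base your localization claim on images of intact cells.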